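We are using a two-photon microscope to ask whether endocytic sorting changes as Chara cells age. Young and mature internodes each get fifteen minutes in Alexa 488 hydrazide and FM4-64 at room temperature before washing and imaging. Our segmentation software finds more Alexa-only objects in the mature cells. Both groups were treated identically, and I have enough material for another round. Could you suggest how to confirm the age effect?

A quick comparison could mistake a difference between walls for a difference in sorting. Walls may retard the two dyes unequally, leaving early vesicles with just one label. Because walls change with age, identical baths do not guarantee identical exposure at the membrane, whichever microscope you use.

Split each age group between your present pulse and cold loading. For the latter, prechill for ten minutes, then give 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for 45 minutes on ice, so that both penetrate while endocytosis is suspended. Follow with a ten-minute ice-cold wash and check that the cytoplasm is still free of puncta. Chase all four groups for about 40 minutes at room temperature, making sure that streaming resumes.

Calculate double-labelled objects over all Alexa-positive objects for each internode. An age gap that closes after cold loading probably arose from staining or detection, although that would not prove the wall responsible. If a gap remains, prolong loading until overlap stops rising at both ages, and rule out missed faint FM4-64 before crediting sorting.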